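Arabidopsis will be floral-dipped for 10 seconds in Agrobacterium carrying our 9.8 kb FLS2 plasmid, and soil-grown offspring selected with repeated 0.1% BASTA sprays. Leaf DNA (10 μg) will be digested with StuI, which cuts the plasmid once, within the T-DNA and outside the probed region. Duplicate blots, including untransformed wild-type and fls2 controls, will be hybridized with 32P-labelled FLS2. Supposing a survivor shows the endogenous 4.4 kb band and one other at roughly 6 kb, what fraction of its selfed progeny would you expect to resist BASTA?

About three quarters of the selfed progeny should resist BASTA.

Because StuI cuts once within the T-DNA and outside the probed region, each integrated copy should give one hybridizing fragment, running from that site to the next StuI site in the flanking DNA. One band besides the endogenous 4.4 kb fragment therefore points to a single insertion.

Could the extra band come from Agrobacterium lingering on the plant? Free plasmid cut once would run at 9.8 kb, which is easily distinguished from 6 kb, so carryover does not explain it. A junction with plant DNA does, and also fits the plant's survival of repeated sprays.

Floral dip mainly transforms the female reproductive tissue, so a first-generation survivor is normally hemizygous. Selfing should give one quarter homozygous, one half hemizygous and one quarter without the insert. Resistance is dominant, so expect roughly 75 survivors per 100 seedlings sprayed, with about one third of those survivors breeding true.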